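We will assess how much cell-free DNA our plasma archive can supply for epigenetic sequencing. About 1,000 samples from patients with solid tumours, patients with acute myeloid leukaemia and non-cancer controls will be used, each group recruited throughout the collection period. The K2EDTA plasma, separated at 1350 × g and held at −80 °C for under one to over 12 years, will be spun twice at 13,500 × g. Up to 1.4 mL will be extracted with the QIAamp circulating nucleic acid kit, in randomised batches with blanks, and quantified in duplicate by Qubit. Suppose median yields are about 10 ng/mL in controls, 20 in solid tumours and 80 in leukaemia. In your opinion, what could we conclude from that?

The step I would look at hardest is freezing after a single 1350 × g spin. Any remaining leukocytes can rupture on thawing, and the later fast spins remove debris but not released DNA, which Qubit counts regardless of origin. This could particularly affect leukaemia samples with abundant, fragile blasts. However, explaining the extra 70 ng/mL would take roughly 10,000 lysed cells per mL, whereas that spin removes nearly all nucleated cells if the buffy coat is avoided. Some contribution is plausible, but high cell turnover is the likelier main cause, and your control yield is in the ordinary range.

The kit's carrier RNA also reaches the eluate. It would badly inflate absorbance readings, but the Qubit dsDNA assay responds only weakly to it, and blanks containing carrier will reveal any offset. EDTA inhibits nucleases and is washed out during extraction. Slow losses at −80 °C are possible, but recruitment throughout the period and randomised batches make them an unlikely explanation for twofold and eightfold differences.

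You could reasonably conclude that the archive supplies useful amounts of DNA, with yields highest in leukaemia and intermediate in solid tumours. A full 1.4 mL gives median totals of about 14 ng for controls, 28 ng for solid tumours and 112 ng for leukaemia, before assay consumption. That suits many low-input epigenetic methods, with controls limiting, so report the fraction of each group exceeding your protocol's input. These yields do not measure tumour fraction or library quality, which fragment sizing and pilot libraries would begin to address.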